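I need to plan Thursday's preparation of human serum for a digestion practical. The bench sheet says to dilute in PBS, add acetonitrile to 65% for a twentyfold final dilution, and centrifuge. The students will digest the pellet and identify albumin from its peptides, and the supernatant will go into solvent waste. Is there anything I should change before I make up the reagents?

I would worry about PBS if I needed small, scarce proteins to stay dissolved. At this dilution it sends them out of the supernatant at lower acetonitrile percentages, so I would start with water for that job. But we are keeping the pellet, and all we want from it is albumin. Abundant protein precipitates perfectly well from PBS, and traces of small markers coming down with it won't affect the identification. I'll make up the PBS and run the sheet as written.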